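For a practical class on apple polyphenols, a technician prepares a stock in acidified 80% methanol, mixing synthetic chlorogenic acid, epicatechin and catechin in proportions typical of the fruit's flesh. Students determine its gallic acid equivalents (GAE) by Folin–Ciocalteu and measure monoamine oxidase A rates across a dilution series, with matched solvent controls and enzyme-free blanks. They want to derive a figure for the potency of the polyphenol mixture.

Diluting a stock dilutes everything in it together. A well containing phenolics at concentration C, in molar GAE, therefore contains protein at rC, where r is moles of protein per mole of GAE. At the mixture's IC50, assuming additive effects, protein's share of the activity is approximately:

share = mixture IC50 × r ÷ protein IC50.

This term matters for extracts of real apple flesh. Thaumatin-like protein persists through acidified methanol extraction and centrifugation, and its fraction inhibits the enzyme. Because additivity can fail, such extracts need physical separation before polyphenols receive the credit.

Here the stock was assembled from synthetic compounds and never contained fruit tissue. Thus r is zero, the share is zero, and there is nothing to remove.

The usual calculation follows. Subtract the blanks and divide each rate v by the solvent control rate v₀. For inhibition approaching completion, fit v/v₀ = 1/[1 + (C/IC50)^h], where h is the slope factor. Report the IC50 in µM GAE together with the recipe. It properly describes this polyphenol mixture.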